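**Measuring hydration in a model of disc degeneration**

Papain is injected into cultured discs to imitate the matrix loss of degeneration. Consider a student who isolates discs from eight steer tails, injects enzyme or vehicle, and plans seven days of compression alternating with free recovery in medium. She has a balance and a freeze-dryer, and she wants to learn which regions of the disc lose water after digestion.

Her design needs a third group. The outer annulus of vehicle discs can swell in culture, probably because its surrounding tissues have been removed. Papain discs then appear dehydrated even when their water content is close to native.

She should therefore randomize discs within each tail to vehicle, papain and day 0, sampling the last before culture. Washing must be uniform, and cultured discs must be harvested at the same loading phase. About 50 mg of each region is weighed immediately and dried to constant mass, giving water (%) = 100 × (wet − dry)/wet. All three groups are compared by region, allowing for animal and multiple comparisons.

A papain value below day 0 supports dehydration, whereas a vehicle value above day 0 indicates swelling. Both can occur together. Papain tissue matches fresh tissue only if the confidence interval for their difference fits within a preset margin, and a match does not establish protection.

Published evidence is sparse and mixed, so begin any such experiment with a pilot comparing fresh and vehicle discs.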